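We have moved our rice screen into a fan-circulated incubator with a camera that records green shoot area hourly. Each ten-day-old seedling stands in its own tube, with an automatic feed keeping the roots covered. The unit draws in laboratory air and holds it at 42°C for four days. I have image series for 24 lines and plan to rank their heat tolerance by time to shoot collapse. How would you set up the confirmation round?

Your incubator heats room air without humidifying it, which makes it very dry. Shoots can then dehydrate lethally while the feed keeps their roots covered, so collapse time may largely rank water retention.

Repeat every line at moderate and near-saturated humidity, matching temperature, light and airflow, and confirm deaths after ten days of recovery. Expect humid air to save seedlings despite weaker evaporative cooling. Advantages that shrink there implicate water loss, while those that persist suggest other defenses. Evidence across cultivars is thin, so verify this with leaf temperatures and water contents.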